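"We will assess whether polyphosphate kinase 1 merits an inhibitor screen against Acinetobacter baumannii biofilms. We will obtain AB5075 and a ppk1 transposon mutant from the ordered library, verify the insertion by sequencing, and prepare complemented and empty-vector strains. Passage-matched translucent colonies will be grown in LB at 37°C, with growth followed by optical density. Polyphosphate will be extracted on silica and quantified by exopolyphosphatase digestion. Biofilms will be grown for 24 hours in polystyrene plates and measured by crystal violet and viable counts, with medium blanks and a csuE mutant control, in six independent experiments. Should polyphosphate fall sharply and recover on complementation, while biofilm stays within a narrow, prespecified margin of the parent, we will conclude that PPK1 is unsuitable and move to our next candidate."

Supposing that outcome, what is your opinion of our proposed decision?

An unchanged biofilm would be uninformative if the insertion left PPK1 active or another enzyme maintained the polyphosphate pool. A sharp, reversible fall answers those objections for the bulk pool, but could a second PPK1 control biofilm while making little of it? The design cannot tell, because it disrupts only one gene. What emerges from a small amount of experimental data on A. baumannii, rather than from deduction, is that it has two: losing PPK1B depletes polyphosphate yet can spare biofilm, and losing PPK1A can do the reverse. Other laboratories' results are mixed, so check your own strain before rejecting the target.

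Search the AB5075 genome by protein similarity to identify the copy still intact, then add its mutant and complemented strain to the same six biofilm experiments. If biofilm falls and complementation restores it, PPK1 merits a screen against that isoform, even if polyphosphate stays normal. If neither single mutant has a defect, the copies may be redundant, and rejection should wait for a double mutant that also builds normal biofilm.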